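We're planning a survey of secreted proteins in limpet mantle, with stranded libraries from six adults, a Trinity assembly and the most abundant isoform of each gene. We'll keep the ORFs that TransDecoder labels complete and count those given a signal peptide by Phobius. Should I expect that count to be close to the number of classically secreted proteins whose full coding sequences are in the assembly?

Your count rests on where each sequence is said to begin, and nothing in the plan verifies that. A tool that reads position as evidence inherits any mistake in the origin it is handed. Put the origin too early, and something that belongs at the front seems to lie inside.

Expect an undercount, for two reasons. A complete ORF has a start and a stop, but TransDecoder may have picked a start upstream of the real one, leading Phobius to report the displaced signal peptide as a transmembrane helix. Also, some 5′-partial ORFs hold an entire protein, preceded by extra residues translated from the transcript's edge. You would exclude those unseen. There is no established figure for the shortfall.

You can estimate it while correcting it. Restore the 5′-partial ORFs and run Phobius on the lot. Among the negatives, find those with a helix starting in roughly the first 70 residues, treating that cutoff as a guess. Remove everything before the methionine nearest the helix on its upstream side, then repeat the prediction. Count a protein as rescued only if it gains a signal peptide, and keep it flagged. The rescued number, divided by rescued plus first-pass positives, estimates the share that a single run misses.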